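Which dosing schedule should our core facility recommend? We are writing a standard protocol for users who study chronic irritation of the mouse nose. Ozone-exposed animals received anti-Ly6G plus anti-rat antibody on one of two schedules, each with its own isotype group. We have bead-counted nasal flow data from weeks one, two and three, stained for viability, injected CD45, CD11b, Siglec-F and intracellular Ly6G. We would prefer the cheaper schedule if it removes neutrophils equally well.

Most people would rank the schedules by total neutrophils remaining. However, two schedules can tie on that number while removing different cells. The nose holds both Siglec-F+ and Siglec-F− neutrophils, and prolonged dosing may keep the positive cells down while lowering the negative ones erratically.

Reopen the files and select live CD11b+ singlets that lack the injected label and contain Ly6G. Divide these on Siglec-F, using a fluorescence-minus-one control. Make sure your template has not already discarded every Siglec-F+ event as an eosinophil, because eosinophils are the ones lacking Ly6G.

Now build a table with a row for every combination of schedule, week and subset. Enter the frequency, the absolute count and the percentage depletion, which is 100 × (1 − mean treated count / mean matching isotype count), with its confidence interval. Apply your pass mark to each row. Recommend the cheaper schedule only for the subsets and durations where it passes.

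Laboratories differ on whether this imbalance appears, and the evidence is slim, so ask users to repeat the check in their own models.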